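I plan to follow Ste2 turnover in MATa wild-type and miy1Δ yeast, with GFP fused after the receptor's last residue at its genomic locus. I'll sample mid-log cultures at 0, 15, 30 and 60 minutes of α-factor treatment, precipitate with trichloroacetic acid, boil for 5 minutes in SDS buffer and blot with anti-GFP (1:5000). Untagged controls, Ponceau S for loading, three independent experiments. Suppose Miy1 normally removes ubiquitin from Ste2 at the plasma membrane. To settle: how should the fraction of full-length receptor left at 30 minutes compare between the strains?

The obvious expectation is that less full-length Ste2 will remain in miy1Δ. α-Factor promotes phosphorylation and ubiquitination of the receptor's tail, which leads to endocytosis and degradation in the vacuole. If Miy1 removes that ubiquitin at the surface, deleting it should commit receptors to this route sooner.

Could new synthesis undo the comparison? I am not blocking translation, and pheromone induces STE2, so the 30-minute band will contain both surviving and newly made receptor. To cancel the difference, however, the mutant would have to replace its receptor fast enough to offset the extra loss. Both strains use the native promoter and receive the same stimulus, and new receptors reaching the mutant's surface face the same faster removal. Synthesis may narrow the gap, and it means I am measuring net loss, but it is unlikely to reverse the order.

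The expectation therefore holds. With each band corrected for loading and divided by its own strain's time-zero value, the full-length fraction at 30 minutes should be lower in miy1Δ than in wild type.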